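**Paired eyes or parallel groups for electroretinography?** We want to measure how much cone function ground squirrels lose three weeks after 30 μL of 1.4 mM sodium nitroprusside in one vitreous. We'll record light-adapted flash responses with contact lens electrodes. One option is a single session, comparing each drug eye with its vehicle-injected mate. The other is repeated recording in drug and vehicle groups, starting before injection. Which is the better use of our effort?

**Best answer.** Recording two sides together cancels whatever they have in common. That is attractive for nuisances such as temperature and anaesthetic depth, but the cancellation is indiscriminate. Any effect of treatment that appears on both sides vanishes along with them.

On structural scans, nitroprusside at doses like yours can damage the vehicle-injected eye of a ground squirrel, occasionally about as much as the treated one. Why is unknown. Whether that lowers a whole-retina electrical response needs checking, particularly as the lesions are patchy. If it does, your paired figure will be too small. Amplitudes that fell from 100 to 50 μV in one eye and to 70 μV in the other would suggest a 29% deficit, when half the response had gone.

Take the parallel groups, because the opposite eye can't be assumed healthy with this drug, even if you leave it uninjected. Randomize animals, balancing age and season, with controls receiving vehicle in both eyes. Record both eyes at baseline and on day 21, keeping temperature, anaesthesia and electrode placement consistent, and add optical coherence tomography if you can. Calculate each eye's fractional loss from its own baseline, then subtract the control animals' mean loss from that of the drug eyes. Do the same for the fellow eyes, where any loss beyond the controls' would point to injury that pairing would have hidden.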